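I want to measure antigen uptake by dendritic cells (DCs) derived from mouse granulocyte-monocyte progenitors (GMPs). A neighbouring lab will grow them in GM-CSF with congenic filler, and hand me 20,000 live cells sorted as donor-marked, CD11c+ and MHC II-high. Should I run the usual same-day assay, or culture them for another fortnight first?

Best answer: Stray macrophages are the usual concern in uptake assays, but sorting on high MHC II with CD11c is the standard way to exclude them.

Prompt testing of a slow lineage does sound risky, since cells that haven't finished developing can pass for cells that never will. Sulfonamide-resistant E. coli get missed that way, forming colonies days after plates are normally read. Likewise, GMPs need a three-week culture: their mainly CD32b-positive DCs peak after week two, against about day 7 for monocyte-dendritic cell progenitors.

But that error needs some development still to be waited for, and your tube will contain cells selected for already being DCs. The waiting happens next door. Keep the cells cold in transit, count them, and run your usual assay that day.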